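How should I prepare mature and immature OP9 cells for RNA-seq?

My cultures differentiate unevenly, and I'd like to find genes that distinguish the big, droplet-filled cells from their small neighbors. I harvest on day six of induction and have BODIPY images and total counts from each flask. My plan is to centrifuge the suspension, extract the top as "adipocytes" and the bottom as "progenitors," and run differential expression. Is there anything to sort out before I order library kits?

Top and bottom fractions arise from differences in density, which need not match differences in maturity. A cell's density is about 0.91f + 1.06(1 − f) g/mL, where f is the sum of its cubed droplet diameters divided by its cubed diameter. It floats in buffer only above roughly f = 0.4, so it can look fatty and still sink.

Expect your day-six pellet to include every stage, around 7–40 µm, with many cells exceeding 35 µm. Your "progenitor" library would therefore contain the adipocytes. C3H10T1/2, mouse ear mesenchymal and human marrow stromal cultures can give floating adipocytes, but why cultures differ is unknown, and lipid fraction is an untested explanation for OP9.

1. Mix the harvest and hold back an unspun sample.
2. Spin the rest gently. Discard nothing until you have checked the pellet, supernatant and surface for nucleated cells rich in lipid.
3. Compare numbers and diameters in the pellet and the held sample, particularly above 30 µm. Support for pelleting is only qualitative. If big cells have vanished, search the upper fractions and look for loose oil, a sign of bursting.
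4. Define maturity using both diameter and droplet morphology. Roughly 20–60% of small cells can stain for neutral lipid, so BODIPY alone will mislead you.
5. Collect and wash a floating layer if you get one, remembering that adipocytes may remain below. For pelleted cells and your defined size groups, use deterministic lateral displacement, in which micropillars steer large cells aside. Expect to lose under a tenth. A conventional fluorescence sorter can lose about half the large cells at 10 psi and nearly all above 30 µm at 20 psi.
6. Calibrate the array on your own cells. For OP9, 42 µm gaps and a one-fifteenth row shift give a 19 µm cutoff. Stir and filter the input.
7. Spin gently to undo the roughly fortyfold dilution, inspect both outputs, and then extract RNA.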